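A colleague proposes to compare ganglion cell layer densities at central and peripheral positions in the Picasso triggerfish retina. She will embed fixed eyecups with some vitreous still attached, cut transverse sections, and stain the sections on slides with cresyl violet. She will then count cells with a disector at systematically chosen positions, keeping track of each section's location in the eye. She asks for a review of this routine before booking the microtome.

Cell counts depend on the cells being stained well enough to recognise, and any that are missed lower the apparent density. This becomes a concern in whole-mounts of this species. Vitreous can be difficult to remove along the central meridian, and mounts with remnants can be too faint to count in places, presumably because the gel covers the surface through which dye enters. Such mounts need their streak staining compared with the periphery before a map is trusted.

Her plan stains the tissue after it is cut. Dye meets the ganglion cells directly at the cut face, at central and peripheral positions alike. Any attached vitreous lies beside the ganglion cell layer in the section and does not cover it. She therefore has no reason to add aggressive cleaning or to spend fish comparing cleared and uncleared eyes.

The usual care for sections is enough. She should keep orientation and section thickness consistent, apply the same counting rules throughout, and handle displaced amacrine cells identically in both regions. I recommend that she book the microtome and proceed as written.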